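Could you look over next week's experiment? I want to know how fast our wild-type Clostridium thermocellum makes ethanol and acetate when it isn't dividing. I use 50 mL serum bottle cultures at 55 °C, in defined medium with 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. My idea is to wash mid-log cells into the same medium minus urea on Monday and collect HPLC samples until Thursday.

Leave the urea in and restrict sulfur. Without nitrogen, expect fermentation to fade on Tuesday and stop with about half the sugar left, so you would underestimate your cells. Pyruvate-forming enzymes may need ammonium, though that is unproven.

1. Leave out sodium sulfate and use 0.01 g/L cysteine. Swap any bulk magnesium sulfate for the chloride, add no sulfide, and deoxygenate thoroughly.
2. Resuspend anaerobically washed cells at OD600 0.6 to 0.7. Include a complete-medium bottle, plus a sugar-free, low-sulfur bottle to reveal products from glycogen.
3. Let the OD roughly double, and start your clock when it flattens.
4. Measure cellobiose, glucose, ethanol, acetate and lactate, which becomes a major product.
5. Subtract half the moles of glucose released from the moles of cellobiose consumed. Divide each product by this fermented amount to get yields.
6. Divide fermented sugar or product per liter by biomass concentration and elapsed time. Do this interval by interval, because rates drop quickly at 55 °C.

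These concentrations have had little testing, so first confirm in one bottle that sugar remains at the plateau and products keep rising beyond 24 hours.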